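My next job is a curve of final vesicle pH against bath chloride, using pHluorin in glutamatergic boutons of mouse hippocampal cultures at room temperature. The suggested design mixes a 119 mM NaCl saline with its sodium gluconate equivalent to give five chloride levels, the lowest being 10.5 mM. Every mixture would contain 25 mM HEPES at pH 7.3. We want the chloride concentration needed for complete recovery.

The trouble is that gluconate rises as chloride falls. At the bottom of this series, gluconate in 25 mM HEPES will hold fluorescence above baseline, and I could fit a convincing threshold to that. Yet 10.5 mM chloride is enough for complete reacidification when HEPES is 5 mM or the replacement is methanesulfonate. Having identical buffer in every tube doesn't rescue the design.

I need two series instead. One will use gluconate with 5 mM HEPES and the other methanesulfonate with 25 mM, each anchored by its own full-chloride saline. I'll normalise to the end of the train and fit the final level, expecting full recovery in both.

Speed is the useful quantity, since both substitutes slow acidification, most likely because chloride leaving the vesicle helps the glutamate uptake that sustains pumping. To separate that from endocytosis, I'll apply pH 5.25 saline, with 45 mM MES replacing HEPES, immediately after stimulation and fit the decay of the protected signal, using an unstimulated quench as the control. Full chloride should give about 5 seconds. I'll plot time constants and accept only the chloride dependence that both series show.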